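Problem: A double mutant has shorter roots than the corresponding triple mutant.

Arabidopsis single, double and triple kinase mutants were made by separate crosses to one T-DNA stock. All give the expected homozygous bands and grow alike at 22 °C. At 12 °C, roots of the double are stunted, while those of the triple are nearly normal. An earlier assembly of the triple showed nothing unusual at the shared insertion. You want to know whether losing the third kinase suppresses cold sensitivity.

Lines like these descend from individual plants of a stock, and those plants need not be identical. Several structural versions of an insertion locus can give the same PCR bands, so one cross may fix a large neighbouring duplication while another does not. Selection at 22 °C may reveal nothing. Tight linkage is no protection when the stock is already mixed, and the triple's assembly therefore cannot vouch for the double.

Steps 2 and 3 matter most.

1. Trace the founding parent of each line, and sample the seed generation used at 12 °C.
2. Obtain long reads for every line in the comparison, and assemble the shared locus separately for each.
3. Plot windowed depth divided by the genome-wide median for several hundred kilobases on either side. Expect about 1 with no duplication, 1.5 with a heterozygous one and 2 with a homozygous one. Do this even if the flanks assemble normally, because a duplication can be longer than the reads. Determine breakpoints and orientation from split reads.
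4. Screen individuals of each line and the stock for any variant, using breakpoint PCR or a copy-number assay. With n random plants, the chance of detecting a type at frequency p is 1 − (1 − p)^n. For a frequency of 10%, 29 plants give about 95%.
5. Grow the parental stock at 12 °C and measure roots individually. Distinct classes suggest hidden variation.
6. Remake the double with an independent allele of the shared gene. Changing only the other gene's allele could retain the rearrangement.

Accept suppression if the pattern holds across independent alleles, and test whether stunting cosegregates with any variant. Report structure only for lines you examined. Evidence for this problem comes from one locus, so its frequency is unknown and your own lines must settle the question.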